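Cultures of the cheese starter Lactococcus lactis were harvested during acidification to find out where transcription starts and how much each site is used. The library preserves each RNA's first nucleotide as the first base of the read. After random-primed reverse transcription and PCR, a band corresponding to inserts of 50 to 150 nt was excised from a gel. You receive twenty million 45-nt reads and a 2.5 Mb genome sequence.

**1. Can you align these reads end-to-end as delivered?**

Only after checking them for 3′ adapter. Inserts below the excised range can still reach the sequencer and may account for roughly half the reads. Most would go unaligned, taking their start sites with them. Plot where adapter begins to see your own length distribution.

**2. If adapter is common, how do you get those starts back?**

Cut it off, preserve the 5′ base, and align all reads. Try the failures as ever shorter exact prefixes, accepting the longest match. Begin with a minimum of k = 14, where the chance expectation 2G/4^k is about 0.02 for genome size G, and adjust it with shuffled reads. Recovered ends should cluster at known starts.

**3. Why is one total per site insufficient?**

Some loci can yield mainly short inserts and others mainly long ones, so a sum could exaggerate productive transcription. Count first bases by strand and insert length. Keep rescued prefixes without adjoining adapter apart, because a miscalled base or mispriming can also cut a match short.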